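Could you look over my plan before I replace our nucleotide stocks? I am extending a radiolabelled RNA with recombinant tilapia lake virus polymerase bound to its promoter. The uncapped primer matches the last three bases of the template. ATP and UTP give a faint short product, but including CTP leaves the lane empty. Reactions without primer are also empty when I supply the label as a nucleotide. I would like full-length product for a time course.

Try a primer with two matches first. This enzyme holds template base 2 in the incoming nucleotide site and sequesters base 3, so your third match hinders seating. CTP pairs with base 2 and probably outcompetes the primer, although that has not been measured directly. It can bind without making unprimed RNA, which fits your empty control.

Keep the rest of the primer unchanged, and run both versions with ATP and UTP, then with CTP added, then with all four. Use the one whose product lengthens. If the shorter overlap does, your stocks are fine.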